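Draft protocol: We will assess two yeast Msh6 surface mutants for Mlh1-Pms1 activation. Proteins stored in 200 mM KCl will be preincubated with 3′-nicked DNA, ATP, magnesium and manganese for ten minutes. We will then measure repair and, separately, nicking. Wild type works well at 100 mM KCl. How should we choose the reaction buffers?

Comments: Conditions chosen because the reference thrives may spare a fragile alternative from any real test. Soft gels, for instance, win stationary trials of blood vessel growth, then fall apart in shaken organoid cultures.

A gentle buffer could likewise pass a faulty mutant. Specifically, 100 mM KCl can hide an activation defect evident at 140 mM, even when repair needs the endonuclease. This is known from one mutant, so treat 140 mM as a starting point.

1. Count storage-buffer salt and equalise totals across tubes.
2. Run mutants and wild type at both concentrations, reducing the higher if wild type weakens.
3. Use the same totals for repair and nicking.
4. Compare mutant-to-wild-type ratios at each, and withhold "proficient" if they drop as salt increases.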